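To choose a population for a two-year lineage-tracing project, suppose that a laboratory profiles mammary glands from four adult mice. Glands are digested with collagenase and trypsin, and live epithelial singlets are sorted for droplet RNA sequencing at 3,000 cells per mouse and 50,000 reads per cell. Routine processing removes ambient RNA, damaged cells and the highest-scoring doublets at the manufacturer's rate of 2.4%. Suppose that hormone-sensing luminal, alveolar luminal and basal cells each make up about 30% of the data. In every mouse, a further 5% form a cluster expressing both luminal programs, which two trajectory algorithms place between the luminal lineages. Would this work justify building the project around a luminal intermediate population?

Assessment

One barcode carrying both luminal programs could be one intermediate cell, or it could be RNA from two ordinary cells. Could ambient RNA supply the mixture? It has been corrected for, and it should spread thinly across droplets, so I doubt it would create a distinct cluster. Shallow sampling is also a poor explanation at 50,000 reads per cell.

What about two cells landing in a droplet by chance? With each luminal type at 30%, mixed luminal pairs make up two times 0.3 times 0.3, or 18%, of random doublets. At a 2.4% doublet rate, that is about 0.4% of barcodes, or 13 per mouse, against 150 in the cluster. Chance pairing falls far short.

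But that calculation assumes the cells had come apart. Did they? Hormone-sensing and alveolar cells sit side by side in the luminal layer, joined by tight junctions and desmosomes. Some pairs can survive collagenase and trypsin, and singlet gates can pass compact pairs or those aligned with the flow. The manufacturer's rate does not count these. Removing 2.4% discards only about 72 barcodes per mouse, however many doublets exist, so attached pairs could readily remain. Nor would a lack of luminal-basal mixtures reassure me, because those contacts lack tight junctions and may separate more easily.

Do the replication and trajectories help? The same anatomy and digestion would yield similar pairs in all four mice. A sum of two expression profiles lies between them, so both algorithms would place it there, just as they would a true intermediate. Neither observation separates the explanations.

This work would not yet justify the project. I cannot say the cluster is false, but undissociated pairs are a serious risk, and I am confident they have not been excluded. Before committing two years, I would probe intact gland sections for transcripts of both programs, with membrane and nuclear stains, and proceed only if individual cells with one nucleus express both at something approaching the predicted frequency.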